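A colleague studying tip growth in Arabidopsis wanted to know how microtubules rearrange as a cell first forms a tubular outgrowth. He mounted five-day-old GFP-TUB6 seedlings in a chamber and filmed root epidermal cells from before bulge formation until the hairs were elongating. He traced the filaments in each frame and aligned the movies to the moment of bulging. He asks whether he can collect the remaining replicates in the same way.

**Review:** Tagged tubulin is the standard way to watch microtubules, and its weakness is that it gives mostly diffuse fluorescence in Arabidopsis pollen, particularly in grains. Someone filming a grain as it produces a tube would miss the early arrays and should use a moderately expressed, LAT52-driven MAP4 microtubule-binding domain.

These movies, however, are of root epidermis. Root hairs share tip growth with pollen tubes, but they are somatic cells, in which tubulin fusions label microtubules well. The filaments he has already traced agree with that. Changing reporters would cost months and introduce a possible source of bundling.

He should therefore collect the remaining replicates with GFP-TUB6. He should keep exposure and frame interval constant, measure filament orientation at the future bulge and at a neighbouring patch of cortex, and summarise the results by seedling. Marker performance is not uniform across labs, so it is worth confirming that his line makes hairs of normal shape and growth rate beside untransformed seedlings. With that routine check, the approach is sound.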